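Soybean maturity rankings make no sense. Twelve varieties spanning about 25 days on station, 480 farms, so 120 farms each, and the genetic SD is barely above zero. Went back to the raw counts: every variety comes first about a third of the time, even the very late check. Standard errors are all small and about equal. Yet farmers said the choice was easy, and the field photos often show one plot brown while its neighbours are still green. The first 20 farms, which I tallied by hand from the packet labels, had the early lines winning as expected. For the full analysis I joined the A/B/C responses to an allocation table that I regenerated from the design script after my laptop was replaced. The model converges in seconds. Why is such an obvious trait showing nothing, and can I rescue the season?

Your regenerated allocation almost certainly differs from the one used to pack the seed. That would shuffle the variety names, giving everyone a one-in-three chance of winning, while your tally from real labels still worked. The season is very likely recoverable.

Compare the table with those 20 farms' labels. Different trios suggest a changed randomisation, whereas correct trios on the wrong farms or letters suggest a sorting or join error. If everything matches, check how the responses were recoded. Then work down this list:

1. Look for the original allocation in packing lists, label print files, emails, backups or ClimMob, if you used it.
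2. Recreate it with the original random seed, variety order and software versions. R changed its sampling in version 3.6.0, so try `RNGkind(sample.kind = "Rounding")` before `set.seed()` if the old installation was earlier. Accept only a version that matches all 20 farms. If no seed was set, skip this step.
3. Ask farmers and field staff to photograph surviving packets, stakes and cards. Start now, before these are discarded.
4. Failing full recovery, analyse only verified farms. Even 60 gives about 15 per variety, enough to separate early from late.

Don't infer identities from the maturity rankings, because that builds in the answer. Rerun every other trait too, since they share the faulty join.

If some varieties then come first or last almost everywhere, trust the order, but the genetic SD may be too low, because their uncertain scores get little weight in a two-stage analysis.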